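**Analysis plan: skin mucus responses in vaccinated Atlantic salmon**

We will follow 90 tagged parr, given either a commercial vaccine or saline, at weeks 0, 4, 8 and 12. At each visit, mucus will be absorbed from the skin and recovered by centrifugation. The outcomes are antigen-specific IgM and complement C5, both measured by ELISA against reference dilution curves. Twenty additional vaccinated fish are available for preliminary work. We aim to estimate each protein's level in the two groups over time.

Each outcome will have its own absorbent, because one material used throughout can consistently lose a particular protein. Wipes tend to preserve IgM but lose C5, gauze does the reverse, and cotton loses both. As this evidence is limited, we will first split scraped mucus from the additional fish and spin matched aliquots with each material or with none. Recovery will be 100 × absorbent concentration / control concentration. We will analyse each protein only from a material that recovers it well across weak and strong samples.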